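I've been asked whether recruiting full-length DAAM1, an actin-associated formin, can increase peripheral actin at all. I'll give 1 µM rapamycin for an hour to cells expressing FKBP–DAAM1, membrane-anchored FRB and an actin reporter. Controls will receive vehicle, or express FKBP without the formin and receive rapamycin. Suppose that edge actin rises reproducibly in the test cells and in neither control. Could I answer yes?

The obvious objection is that rapamycin affects actin through mTOR, but the FKBP controls get the same dose.

I'm more interested in the assumption that an expressed protein will reach its assigned place. When delivery stalls, a capable molecule looks feeble. Good guide RNAs for the enzyme Cas13 can seem useless because they linger in the nucleus while their targets are cytoplasmic. Here actin probably holds DAAM1 back, so I expect only a little to reach the membrane.

Could that overturn my answer? Poor delivery shrinks an effect. It would spoil a negative result, or an estimate of maximal activity, but it can't create a rise that requires both the formin and the drug. I'm supposing a positive result, and asking only whether an effect exists.

So I could answer yes, without first releasing DAAM1 with latrunculin. I'll use rapamycin alone as planned, and report such a rise as increased edge actin, without claiming that DAAM1 polymerizes it directly.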